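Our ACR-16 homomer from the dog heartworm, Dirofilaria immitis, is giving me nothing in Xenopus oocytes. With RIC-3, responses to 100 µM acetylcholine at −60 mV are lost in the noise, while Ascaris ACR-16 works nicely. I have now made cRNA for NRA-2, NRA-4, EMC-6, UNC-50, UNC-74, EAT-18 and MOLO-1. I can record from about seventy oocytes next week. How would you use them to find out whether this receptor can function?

Most people would inject all seven with RIC-3 and plan to narrow down afterward. That can hide a rescue, because individually useful helpers may leave little or no current when pooled. Disturbed assembly and competition for translation are both possible causes.

Divide your oocytes into five groups of fourteen. One gets the Ascaris control, and one gets your receptor with RIC-3. The other three get your receptor, RIC-3 and exactly one of NRA-2, NRA-4 or EMC-6. Separate the NRA proteins even though they are considered partners. Your other four candidates can wait.

Use 12.5 ng of each cRNA in 50 nL. Record all groups side by side with 100 µM acetylcholine on day three, since day two may show only half the signal. Expect scattered responses in the tens of nanoamperes if a helper works.

NRA-2 is the best bet, but that rests on limited, noisy evidence, so repeat the leading condition with another frog's oocytes. Then introduce further helpers individually, retaining only those that beat it. Should every single addition fail, move to pairs, with unrelated cRNA equalizing the RNA load.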